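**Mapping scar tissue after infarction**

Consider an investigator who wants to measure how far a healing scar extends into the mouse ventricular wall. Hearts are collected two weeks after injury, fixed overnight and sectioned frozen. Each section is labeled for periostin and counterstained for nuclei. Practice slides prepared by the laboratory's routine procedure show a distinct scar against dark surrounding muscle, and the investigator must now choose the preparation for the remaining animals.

Overnight 4% paraformaldehyde is the conventional fixative, and its weakness is that crosslinking can hide epitopes. This matters for intercalated disc proteins, for which plain 3% glyoxal is preferable, provided acetic acid is omitted. Here, however, the only target is periostin, which already stains clearly and has no established gain from glyoxal. The routine method should stand. Perfuse, fix overnight at 4°C, cryoprotect in sucrose, section and stain all hearts alike. Set one threshold with the help of control sections, and divide periostin-positive area by total wall area for each animal.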